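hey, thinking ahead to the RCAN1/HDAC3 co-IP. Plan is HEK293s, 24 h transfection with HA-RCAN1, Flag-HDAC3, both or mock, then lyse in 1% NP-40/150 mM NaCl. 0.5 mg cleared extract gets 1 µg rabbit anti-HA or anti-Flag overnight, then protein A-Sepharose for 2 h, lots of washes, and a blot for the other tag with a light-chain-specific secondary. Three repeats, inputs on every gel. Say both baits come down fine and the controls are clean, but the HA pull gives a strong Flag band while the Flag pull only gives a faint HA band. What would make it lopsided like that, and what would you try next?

I start from what each band measures: prey retained per bait captured, multiplied by that blotting antibody's sensitivity. If Flag-HDAC3 is in excess, much of the RCAN1 could carry HDAC3 while little HDAC3 carries RCAN1. A limiting 1 µg of anti-Flag would then mostly collect RCAN1-free bait. Anti-Flag could also reach the complex poorly.

Could something hide the HA band? Short RCAN1 runs near the 25 kDa light chain, which your secondary detects, but clean controls and a clear HA bait band make serious masking unlikely. With no association, I'd expect prey at single-transfection background in both directions.

I also wonder about overexpression driving binding. That limits claims about endogenous proteins, but wouldn't itself explain the asymmetry or undo the co-IP.

I'd read this as association in transfected cells, most likely lopsided because of bait excess or antibody efficiency. First I'd express each prey band as a fraction of its own input, using an input dilution series, and check bait depletion in the unbound fractions. Then I'd lower the Flag-HDAC3 plasmid or raise the anti-Flag. If recovery stays lopsided, I'd move or swap the tags, with endogenous co-IP as the later physiological test.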